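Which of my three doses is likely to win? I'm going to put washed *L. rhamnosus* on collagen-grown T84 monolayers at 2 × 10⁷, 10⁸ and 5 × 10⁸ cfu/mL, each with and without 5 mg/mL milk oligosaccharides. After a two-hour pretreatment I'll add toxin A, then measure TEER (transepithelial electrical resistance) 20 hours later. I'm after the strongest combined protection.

**Best answer:** Your doses all sit at the crowded end of the scale, and they're doses of something that grows. Overnight, different large inocula tend to arrive at one final density, with or without added nutrients. What looks like a dose series can end up being nearly the same condition repeated, with no room for a nutrient to show its value.

That's probably part of why oligosaccharides stop helping dense *L. rhamnosus*. I'd expect none of your three to show convincing synergy. A flat, poor response might tempt you to go higher still or abandon the pair.

You need to go much lower. The best inoculum for this combination is around 10⁵ cfu/mL, with useful protection a step to either side and none above 10⁷. That curve rests on limited evidence, so check it in your hands. Replace your series with 10³, 10⁴, 10⁵, 10⁶, 10⁷ and 10⁸, keep both arms, add an oligosaccharide-only well, and challenge everything.

Don't drop wells for turning yellow, because protective cultures get down to about pH 5. Don't accept a dose for leaving toxin-free TEER high, because overdoses do that too. Subtract both single-treatment effects from the combined protection at each inoculum, and retest the one with the biggest remainder.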